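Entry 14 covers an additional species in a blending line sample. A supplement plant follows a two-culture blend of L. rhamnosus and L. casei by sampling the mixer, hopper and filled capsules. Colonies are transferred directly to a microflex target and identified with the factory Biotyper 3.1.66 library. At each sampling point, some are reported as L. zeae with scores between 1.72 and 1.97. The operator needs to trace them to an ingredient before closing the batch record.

Most operators first pull the L. casei ingredient, reasoning that its single library spectrum lets it pass for its close relative. They clear L. rhamnosus because it has thirteen spectra. However, that coverage does not guarantee recognition, and under these conditions L. rhamnosus is the likeliest source of a weak L. zeae call.

Review the hit list, where a near tie between L. casei and L. zeae would tentatively suggest L. casei if both scored well above 2.0. Repeat poor spots with 70% formic acid.

The key action is to run L. rhamnosus PCR first, using primers that exclude L. zeae and L. casei. Use those species and L. paracasei as negative controls, alongside a known L. rhamnosus. Verify positives by a second, independent assay. Send negatives with amplifiable DNA for L. casei and L. paracasei assays, then for housekeeping gene sequencing if still unresolved.

Amend the batch record only after confirmation, because this tendency has not been established across laboratories. Recheck it against known strains after changing the library or extraction procedure.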